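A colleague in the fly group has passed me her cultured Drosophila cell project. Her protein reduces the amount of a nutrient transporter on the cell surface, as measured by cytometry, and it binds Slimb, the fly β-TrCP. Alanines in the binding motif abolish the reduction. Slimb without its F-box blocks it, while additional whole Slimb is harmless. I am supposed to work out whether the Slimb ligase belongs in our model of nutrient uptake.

What else would give this pattern? A trafficking factor that used the same motif would be shut out by both the alanines and the shortened Slimb. Whole Slimb might bind too briefly to interfere. Her results therefore put the motif in our model without identifying the partner that matters.

I need to take away the cells' own Slimb. Flies have just one such gene, so I'll attempt a single knockout, check that the cells stay healthy, and reintroduce Slimb. Parental, null and rescued cultures will each receive her protein, the alanine version or vector. Dividing transporter staining by the matching vector value will account for effects of Slimb loss alone.

The ligase goes into the model if her protein becomes as weak as the alanine version in null cells and recovers with rescue. A lasting advantage would point to another job for the motif. If I can only manage RNAi and the effect survives, I'll write "persists after knockdown" and leave dependence unresolved. Even the mammalian evidence is narrow and inconsistent, so flies must be tested directly.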